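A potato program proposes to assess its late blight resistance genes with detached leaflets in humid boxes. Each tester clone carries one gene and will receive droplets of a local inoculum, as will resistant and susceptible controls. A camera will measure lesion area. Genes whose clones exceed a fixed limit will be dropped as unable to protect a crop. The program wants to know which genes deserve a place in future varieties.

**1. How do these verdicts arise?**

A threshold converts lesions on boxed leaflets into predictions about crops.

**2. Do good controls validate those predictions?**

No. In wheat bunt, some field-effective genes fail indoors despite normal controls and well-correlated scores. Leaflet assays might or might not share that problem.

**3. What should precede rejection?**

Test the clones and a susceptible control in boxes and local plots, using one inoculum batch, similar replication and preset limits. Compare verdicts clone by clone. Provisionally keep any gene failing only in boxes, pair it with other effective genes and retest it outdoors.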